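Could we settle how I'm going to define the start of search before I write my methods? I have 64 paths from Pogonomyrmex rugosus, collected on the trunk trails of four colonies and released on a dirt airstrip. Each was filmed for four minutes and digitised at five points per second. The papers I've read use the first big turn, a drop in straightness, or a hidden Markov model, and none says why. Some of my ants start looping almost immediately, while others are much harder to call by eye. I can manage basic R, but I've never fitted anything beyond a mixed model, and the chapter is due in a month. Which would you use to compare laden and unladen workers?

I'd use a sustained drop in straightness. The first big turn can mistake a course correction or remembered trail bend for search, and a hidden Markov model adds more work than this comparison needs.

Resample each path to 5 cm steps, which the R package trajr can do, so that slower laden ants aren't scored differently just because of speed. In a sliding 1 m window, divide net displacement by path length. Define onset as the start of the first window where this falls below 0.6 and stays there for another metre of walking. Those are starting values, so check them on about 15 paths with load status hidden, then freeze them. If any trails bent, include paths from those. Your species may not retrace bends, but if headings after the first turn cluster on the next homeward leg's bearing, your rule shouldn't count that stretch as search, even when the turn comes early.

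Ants that loop immediately score zero and stay in. Those that never meet the rule have no observed onset, so report their numbers by group, and use a survival analysis if there are more than a few.

Compare straight-line distance from release to onset with lm(distance ~ load + colony), adding capture distance if it varied. Four colonies are too few to estimate a random effect well. If zeros are common, permute load labels within colonies for the test. Finally, rerun with thresholds of 0.5 and 0.7 and windows of 0.5 and 2 m. If the load effect holds throughout, you have your justification for the methods.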